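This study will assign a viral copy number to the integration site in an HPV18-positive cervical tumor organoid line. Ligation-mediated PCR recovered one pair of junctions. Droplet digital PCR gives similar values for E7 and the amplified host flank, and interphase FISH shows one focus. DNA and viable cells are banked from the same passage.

The E7 assay detects its target in any array, while junction recovery favors amplified junctions. A virus-only tandem array could thus remain hidden despite one focus and similar counts.

We will first run virus-probed Southern blots, using a noncutter to assess episomes and a single cutter to separate junction bands from unit-length repeats. Site copies will be estimated as total copies × the junction bands' signal share. We will check this against the longest alternating arrays in two-color fiber-FISH, classifying about a hundred virus-positive fibers, with or without host flank.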